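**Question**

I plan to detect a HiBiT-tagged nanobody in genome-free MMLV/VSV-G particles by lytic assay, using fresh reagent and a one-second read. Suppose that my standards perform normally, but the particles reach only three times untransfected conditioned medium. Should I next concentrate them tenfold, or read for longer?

**Best answer**

People will suspect the reagent, but normal standards would clear it.

Notice that your control removes the vehicle along with the thing you're measuring, so any effect of the vehicle counts as success. Prime editing has this trap: bringing the enzyme to a gene can lower protein without editing it, and a non-targeting guide misses that.

Your vehicle is the particle. Concentrating would multiply its contribution too, and you could get a bright, convincing reading with no nanobody present. Longer reads wouldn't separate the two either.

Untagged MMLV/VSV-G particles give lytic signal that medium doesn't, through an unproven mechanism, so they are your next experiment. Make about three independent preparations with untagged nanobody, concentrate everything identically, and compare at equal p30 capsid input. Believe only an excess greater than three standard deviations of those controls, and confirm a weak one by immunoblot.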